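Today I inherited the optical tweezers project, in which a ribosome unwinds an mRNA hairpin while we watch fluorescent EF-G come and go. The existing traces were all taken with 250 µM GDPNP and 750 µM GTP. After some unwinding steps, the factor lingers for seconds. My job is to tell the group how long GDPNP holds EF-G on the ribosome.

I could fit the tail, but what actually ends those events? If EF-G stays put and trades GDPNP for GTP, each analog that rebinds postpones departure. My answer could then shift severalfold with the recipe.

I will keep the total at 1 mM and collect 10%, 25% and 75% analog, plus GTP alone. Each gets its own two-exponential fit and bleaching correction, with no shared slow lifetime. More frequent stalls of unchanged length would suggest an intrinsic lifetime. Stalls that also lengthen would be indirect evidence of exchange, and I would report each lifetime beside its ratio.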